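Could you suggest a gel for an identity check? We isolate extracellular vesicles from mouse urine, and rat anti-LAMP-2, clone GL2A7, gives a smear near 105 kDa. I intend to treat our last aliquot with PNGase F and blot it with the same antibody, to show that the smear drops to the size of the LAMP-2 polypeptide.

Such smears arise from variable N-glycans, and removing those can also remove recognition by GL2A7. Expect an empty digested lane on any gel. To see the product at roughly 40-50 kDa, use a gradient gel and an antibody validated on deglycosylated mouse LAMP-2. One against your isoform's cytoplasmic tail is a good candidate. Experience with GL2A7 varies between labs, so check before spending your vesicles: incubate spare mouse lysate with and without enzyme, then probe both portions with each antibody.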